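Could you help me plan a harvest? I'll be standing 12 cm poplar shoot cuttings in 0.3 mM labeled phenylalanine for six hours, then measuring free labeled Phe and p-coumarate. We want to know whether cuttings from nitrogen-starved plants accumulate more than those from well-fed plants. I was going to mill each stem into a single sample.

Keep the bottom 2 cm separate, and profile the stems before choosing tissue. In Arabidopsis Col-0, this feed leaves both labeled compounds roughly twenty to thirty times more concentrated there, so whole-stem milling dilutes them. Poplar may do likewise.

Feed three replicate sets per treatment, rinse, and measure labeled and unlabeled forms in consecutive 2 cm pieces. Include briefly dipped, rinsed controls, and repeat with better rinsing if they read high. If label falls steeply, calibrate segments separately and compare treatments using the bases, reported as fed cut ends.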